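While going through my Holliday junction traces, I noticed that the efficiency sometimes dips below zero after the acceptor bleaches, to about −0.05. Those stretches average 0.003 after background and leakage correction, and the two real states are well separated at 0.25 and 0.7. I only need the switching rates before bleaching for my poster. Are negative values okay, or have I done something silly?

Negative values are fine, and you haven't done anything silly. Once the acceptor bleaches, its true signal is zero, so noise scatters the corrected intensity, and therefore the efficiency, to either side of zero. An average of 0.003 shows that your background and leakage corrections are working well. Don't clip those values, since that would bias the average upward.

For your rates, cut each trace just before the first bleach and fit the two states at 0.25 and 0.7. The last dwell ends in bleaching, so don't count its end as a switch. Then go ahead with the poster.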